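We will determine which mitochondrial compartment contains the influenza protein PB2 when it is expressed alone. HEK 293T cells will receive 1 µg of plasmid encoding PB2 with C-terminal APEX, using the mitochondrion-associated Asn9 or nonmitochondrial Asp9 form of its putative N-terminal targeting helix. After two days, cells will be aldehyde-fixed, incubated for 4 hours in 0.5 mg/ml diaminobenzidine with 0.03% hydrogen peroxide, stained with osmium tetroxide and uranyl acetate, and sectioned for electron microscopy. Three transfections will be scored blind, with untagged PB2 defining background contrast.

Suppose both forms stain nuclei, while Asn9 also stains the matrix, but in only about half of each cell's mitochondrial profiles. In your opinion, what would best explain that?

The first question is whether the fusion travels as PB2 would. APEX could in principle mask a targeting signal, but at the C-terminus it leaves the N-terminal helix free, and nuclear staining shows that nuclear import still works. Both constructs carry the same tag, yet only Asn9 reaches the matrix. Targeting therefore follows PB2's own sequence, and misdirection by APEX is a poor explanation.

Stained and unstained profiles share a cell, so transfection efficiency cannot account for the pattern. Four hours is ample for diaminobenzidine to penetrate fixed cells, and its polymer stays near where it forms, so contrast should broadly follow local enzyme abundance. With much of the PB2 drawn into the nucleus, the mitochondrial pool may be small enough that moderate differences leave some profiles below detection. Such differences could arise from variation in membrane potential or import capacity, although these images cannot identify the cause.

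The best explanation is that Asn9 PB2 is imported into the matrix but accumulates unevenly among mitochondria, reaching detectable levels in about half of the profiles.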